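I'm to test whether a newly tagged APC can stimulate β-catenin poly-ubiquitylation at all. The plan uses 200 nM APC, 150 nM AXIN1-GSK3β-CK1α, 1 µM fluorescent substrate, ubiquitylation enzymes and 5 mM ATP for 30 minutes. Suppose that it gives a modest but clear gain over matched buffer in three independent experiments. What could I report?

I'd be measuring an accelerator on top of a reaction that already runs well. A high baseline leaves little room below the maximum, so real effects shrink. With fully active kinases, AXIN1 alone gets much of the β-catenin modified, which makes APC variants look alike and can make partly active ones seem dead.

That compression may well occur in my tubes. But I've been asked only whether there is any stimulation, and I'm supposing that I see some. Running short of substrate can hide a gain, but cannot create one over matched buffer. A wider window would give me the same yes.

I'll run the plan as written, measuring the poly-ubiquitylated fraction in the β-catenin channel. Given that result, I'll report that the tagged preparation stimulates the reaction, without claiming that it equals untagged APC.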